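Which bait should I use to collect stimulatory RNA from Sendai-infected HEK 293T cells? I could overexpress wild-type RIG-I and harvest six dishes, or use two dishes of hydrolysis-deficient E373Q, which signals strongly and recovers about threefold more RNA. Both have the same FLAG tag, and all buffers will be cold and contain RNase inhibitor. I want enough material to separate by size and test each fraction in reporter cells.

Most people would worry about degradation during the larger harvest, but your cold buffers and inhibitor address that. Look instead at choosing a bait by its total haul. When several partners need the same limited protein, a gain for one can come out of another's share. Fly wings show something similar: an overexpressed active receptor lowers a signal it was expected to raise, probably by taking a partner away from the native receptor.

Your limited protein is RIG-I itself. Hydrolysis normally clears it from host duplexes, while triphosphate ends hold it on viral RNA. E373Q probably gets stranded on abundant host RNA, especially 28S rRNA. Its strong signalling is no reassurance, because it responds to host RNA that ordinary reporter cells ignore. You could fractionate a generous preparation and find activity nowhere.

Go with six dishes of wild type. RNA recovered with E373Q is essentially non-stimulatory, so you cannot treat it as the usual viral catch diluted threefold, or count on tripling the dose to rescue it. Process an irrelevant-protein pulldown from infected cells alongside your sample. Test about 250 ng of unfractionated wild-type RNA per well of a 24-well plate, and start separating only once it reads clearly above that control.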